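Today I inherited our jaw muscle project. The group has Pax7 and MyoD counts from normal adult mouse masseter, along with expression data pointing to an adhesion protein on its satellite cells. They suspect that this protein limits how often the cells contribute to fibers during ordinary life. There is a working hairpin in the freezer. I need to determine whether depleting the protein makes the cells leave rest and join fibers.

These counts arise from a progression. Resting satellite cells express Pax7, activated ones gain MyoD, and those that fuse carry any cytoplasmic label into a fiber. If my hairpin comes with a label, I can see each stage.

Delivery is the main decision. I might reject RCAS because it favors dividing cells, or damage the masseter to help it along. But damage starts the very progression I'm measuring, and repeated tail-vein doses can transduce a scorable population without it. I'll leave the jaw alone.

1. I'll give tamoxifen to Pax7-CreERT2;Rosa26-LSL-tva mice to put the receptor on satellite cells.
2. I'll obtain concentrated RCASBP(A) with CMV-driven mCherry and U6-driven shRNA, in separate targeting and scrambled stocks.
3. Beginning three days after tamoxifen, I'll inject by tail vein three days running.
4. I'll examine some animals at 72 hours. Unlabeled fibers then will support reading later fiber labeling as fusion.
5. Three weeks after the last injection, I'll harvest the rest, fix immediately, and image mCherry and laminin with Pax7 or MyoD.
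6. For each mouse, I'll calculate the Pax7+ and MyoD+ fractions of labeled single cells. Across whole cross-sections, I'll also divide labeled fibers by labeled single cells, which captures fusion and partly corrects for uneven infection.

I expect control cells to be more than 95% Pax7+ and less than 5% MyoD+, with a few labeled fibers. Higher MyoD and a higher ratio after knockdown would support our idea. High control MyoD would suggest accidental damage or activation. Total Pax7 counts could miss the effect.

The evidence is slim and other labs have had mixed success, so a masseter pilot comes first. Its labeled fraction of Pax7+ cells will set my dose and section count. Injected mice lacking TVA will show background, and EdU during dosing will show whether labeling favors dividing cells. My conclusions will cover only labeled cells. Pool-wide loss would require a conditional knockout.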